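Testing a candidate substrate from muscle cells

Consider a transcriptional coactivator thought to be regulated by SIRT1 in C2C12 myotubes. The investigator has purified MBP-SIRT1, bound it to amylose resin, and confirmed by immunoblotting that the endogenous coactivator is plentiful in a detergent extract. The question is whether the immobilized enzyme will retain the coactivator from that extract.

The outcome may be settled before the cells are broken. An enzyme commonly binds its substrate more tightly than its product, and resident sirtuins can leave the coactivator largely deacylated. Such an extract blots strongly yet offers little for the bait to hold. Neither harsher extraction nor inhibitor in the buffer replaces the missing groups.

The modified form is therefore built up in culture. Expose myotubes to 10 mM nicotinamide for 24 hours, with sister cultures receiving vehicle, and adjust this starting exposure according to viability and the coactivator's abundance and acylation. Lyse cold and incubate about 500 µg of each extract with 30 µg of bait overnight at 4°C. Omit NAD⁺, which would permit catalysis, and include MBP-only resin for both extracts. After five washes, express bound signal relative to the corresponding input.

Greater recovery after treatment is consistent with a substrate relationship, but nicotinamide inhibits sirtuins broadly, so direct deacylation must still be shown. Support for this approach is qualitative and narrow, which makes the vehicle comparison essential for each new pair.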